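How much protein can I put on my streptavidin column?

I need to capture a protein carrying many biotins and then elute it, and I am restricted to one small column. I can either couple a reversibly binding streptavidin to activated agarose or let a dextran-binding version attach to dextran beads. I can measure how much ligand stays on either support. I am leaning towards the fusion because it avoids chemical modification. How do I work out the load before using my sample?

Best answer: Work out the load for both resins before settling on the fusion. Its sites are more often usable, but its beads can be full at a much lower ligand density, probably because the anchor and linker take up room. Expect that amine-coupled agarose may hold roughly twice as much target.

1. Confirm your constraint. With one small column, capacity per millilitre matters most. If preparation time were scarcer, the fusion would appeal because it can be purified and immobilized from crude extract in one step.

2. Find each molar density. Divide retained ligand in mg per ml of settled resin by its assembled mass in kDa, then multiply by 1,000 for nmol/ml. Count every fused domain in that mass.

3. Estimate targets per ligand. Assume two usable sites per tetramer for a bulky protein, and multiply by 0.5 for amine coupling or 0.75 for oriented anchoring.

4. Rank by density × targets per ligand, which is the comparison that counts. Suppose your densities were 15 nmol/ml on agarose and 5 on dextran. The products would be 15 and 7.5 nmol of target per ml.

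5. Convert to mg/ml by multiplying by target kDa ÷ 1,000. A 50 kDa protein would give 0.75 and about 0.38 mg/ml.

6. Adjust for saturation. If you leave the dextran half saturated so that detached fusion can rebind, halve its figure.

7. Multiply by bed volume and load 80%. A 1.5 ml bed would take about 0.9 mg on agarose or 0.45 mg on saturated dextran.

8. Test one column with excess target and 30 minutes of contact. Bound protein is input minus flow-through and washes. Measure the eluate as well, because capture does not guarantee recovery.

Do not skip that test. The efficiencies come from narrow evidence, and sparser coupling or a different support could put the fusion ahead. If you later switch to a singly biotinylated target, be aware that the fusion resin may hold it too weakly to purify.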